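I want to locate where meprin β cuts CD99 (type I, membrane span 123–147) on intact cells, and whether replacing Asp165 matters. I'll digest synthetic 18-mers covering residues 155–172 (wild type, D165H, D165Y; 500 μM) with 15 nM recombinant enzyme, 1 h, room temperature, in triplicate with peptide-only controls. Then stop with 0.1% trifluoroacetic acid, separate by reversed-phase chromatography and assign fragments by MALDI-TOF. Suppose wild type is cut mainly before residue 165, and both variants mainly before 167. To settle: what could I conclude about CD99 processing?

The first thing to check is where your peptide sits in the protein. CD99 is type I, so its N-terminus is outside the cell, and with the membrane span at 123–147, everything from 148 onward is cytoplasmic. Residues 155–172, including Asp165, are therefore in the cytosolic tail. Meprin β has its catalytic domain outside the cell, or in the lumen during trafficking, whether it is anchored or shed. On intact cells, a membrane separates it from this sequence.

The digest can still look convincing. Meprin β favours acidic residues just after the cleaved bond, so cutting before Asp165, and moving elsewhere when it is replaced, is quite plausible for a free peptide. Your peptide-only controls and mass assignments can't reveal that the two would never meet. Missing folding and glycosylation can shift site preferences in peptide assays, but that is secondary here, since even perfectly folded CD99 wouldn't present this stretch to the enzyme.

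You could conclude only that Asp165 influences where meprin β cuts this peptide in solution. The result would neither locate the cellular cleavage site nor show that Asp165 matters for shedding. Before ordering, check that the peptide and membrane span use the same numbering. If they do, switch to overlapping ectodomain peptides ending by residue 122, concentrating on acidic stretches, or digest the recombinant ectodomain. Then confirm candidate sites in cells by identifying the new N-terminus of the membrane-bound fragment and mutating the site in full-length CD99, with inactive meprin β as a control.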